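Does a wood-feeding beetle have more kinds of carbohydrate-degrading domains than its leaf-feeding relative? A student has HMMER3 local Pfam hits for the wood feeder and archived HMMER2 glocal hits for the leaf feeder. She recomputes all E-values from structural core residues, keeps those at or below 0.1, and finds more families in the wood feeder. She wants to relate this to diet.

**1. What besides diet could explain the excess?**

The programs could. After fold-critical rescoring, reported wrong-superfamily hits tend to look more significant in HMMER3, although one might expect dropping loop penalties to favor HMMER2. A cutoff of 0.1 can admit half or more of either program's wrong hits. HMMER2 may report more wrong hits overall, so the net bias in family counts could go either way.

**2. How should she choose cutoffs?**

She should search and rescore sequences of known superfamily with both programs, labeling hits outside each superfamily's full set of models as negatives. For each program, she finds the fold-critical E-value that passes a chosen fraction of its reported negatives, say 1%. HMMER3 will probably need a value 100 to 1,000 times lower. This factor is not widely tested, so she should check her cutoffs on withheld superfamilies.

**3. Can she then compare the beetles?**

Matched rates do not guarantee equal sensitivity or error counts. She should run both proteomes through the same calibrated searches and recount before invoking diet.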